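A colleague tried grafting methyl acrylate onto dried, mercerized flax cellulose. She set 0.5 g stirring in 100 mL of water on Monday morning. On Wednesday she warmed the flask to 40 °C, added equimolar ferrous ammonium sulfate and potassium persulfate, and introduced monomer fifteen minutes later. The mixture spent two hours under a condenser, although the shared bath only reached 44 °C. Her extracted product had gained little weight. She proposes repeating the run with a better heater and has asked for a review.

Her proposal is sound. Poor grafting points to inadequate swelling when dried cellulose goes directly into the reaction, but her flax had been stirring in water for two days. The cool bath is the evident fault, since running this far below the working temperature can almost eliminate grafting.

She should prepare the fiber as before and work in the fume hood with the same flask and condenser. After 10–15 minutes with the initiator at 40 °C, she should slowly add distilled monomer to 0.24 mol/L and maintain 55–65 °C for two hours, reading the temperature inside the flask. Neither nitrogen nor a lower iron dose is called for.

The product then needs a water wash, 72 hours of Soxhlet extraction in acetone, and drying. Once repeat extraction leaves its weight unchanged, she can express the gain as a percentage of the original dry weight and confirm growth of the 1735 cm⁻¹ band against ungrafted flax. Should proper heating fall short, the persulfate dose is the next thing to examine.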